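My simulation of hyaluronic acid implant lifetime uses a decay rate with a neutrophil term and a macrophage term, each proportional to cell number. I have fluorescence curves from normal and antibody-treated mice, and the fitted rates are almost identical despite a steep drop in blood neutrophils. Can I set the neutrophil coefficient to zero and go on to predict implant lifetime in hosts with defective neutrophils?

**Best answer:** Degradation can stay nearly normal after most neutrophils are removed, yet almost stop when phagocytes cannot make oxidants. A few recruited cells may be enough, so a zero coefficient could badly underestimate lifetime in your target hosts.

Get curves from gp91phox-deficient mice and matched controls, plus curves and implant cell counts during recovery from irradiation and stem cell transplantation. If decay requires the oxidase and restarts with neutrophil arrival, try a saturating term for functional implant neutrophils. Retain the macrophage term, since these tests cannot exclude it.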